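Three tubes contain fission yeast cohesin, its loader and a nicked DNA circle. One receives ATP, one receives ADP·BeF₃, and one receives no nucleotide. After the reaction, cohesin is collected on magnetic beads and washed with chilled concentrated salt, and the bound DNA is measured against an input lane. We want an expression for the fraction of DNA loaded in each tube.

Retention requires only an enclosure. Loaded rings (L) provide one, but so does the cohesin–loader intermediate (G) that precedes hydrolysis. With background B, the cold signal is therefore C = L + G + B. Linearization empties both enclosures, so it cannot isolate L.

Sixty minutes at 32°C in 500–750 mM NaCl, without nucleotide, removes G while largely sparing L. Treat half of each sample this way and rewash. Doubling its recovered DNA gives W ≈ L + B. Hence the loaded fraction is approximately (W − W₀)/input, where W₀ comes from the identically treated no-nucleotide tube.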